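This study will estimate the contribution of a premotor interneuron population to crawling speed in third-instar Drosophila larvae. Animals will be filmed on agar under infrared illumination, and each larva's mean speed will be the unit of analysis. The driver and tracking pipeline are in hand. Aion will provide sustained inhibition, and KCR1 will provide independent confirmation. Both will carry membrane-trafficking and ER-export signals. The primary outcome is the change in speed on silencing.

We will start Aion at 5xUAS and KCR1 in its validated 20xUAS lines, and require normal unlit crawling before analyzing either. With these signals, Aion can silence at 5xUAS but disrupt baseline behavior at 20xUAS, whereas KCR1 can be tolerated at the higher level. A paired test alone could detect slowing in already impaired larvae while underestimating the population's contribution.

The first analysis will compare retinal-fed, unactivated experimental larvae with driver-only and effector-only groups, reporting differences with confidence intervals. This is essential because the Aion recommendation derives from one neuronal class. Any deficit will prompt removal of stray light, 595 nm closing light for Aion, and retesting. Persistent deficits will require lower expression.

For qualifying Aion lines, we will compare speed at baseline, after 5 seconds of 460 nm light at 8 mW/cm², and after closure. GtACR1 under the same driver will serve as the benchmark. The primary estimate will come from the lowest tested expression that combines normal starting speed, sufficient inhibition, and recovery.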